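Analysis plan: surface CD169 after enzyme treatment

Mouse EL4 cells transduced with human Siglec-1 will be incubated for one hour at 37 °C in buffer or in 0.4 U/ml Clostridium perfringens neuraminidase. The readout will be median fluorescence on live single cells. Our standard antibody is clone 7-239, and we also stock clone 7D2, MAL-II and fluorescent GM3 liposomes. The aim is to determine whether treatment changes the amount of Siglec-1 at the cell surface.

Staining with 7-239 reflects accessibility as well as amount, because a cell's own sialic acids can mask Siglec-1 even from this nanomolar antibody. We therefore expect it to rise after digestion even if receptor number is constant. Our abundance endpoint will be 7D2, which is likewise ligand-blocking but responds only slightly to desialylation.

Each probe will have its own tube, and antibodies will be titrated in both arms. Runs must show reduced MAL-II staining. For each clone, we will calculate R = (treated median − background)/(buffer median − background), and then report R(7-239)/R(7D2) as an uncalibrated unmasking index.

An index reproducibly above one, with 7D2 nearly unchanged, will be read as better access to a similar amount of receptor. Liposome binding should also increase and be prevented by Siglec-1 blockade. It will not be normalized to 7-239. A substantial rise in both clones will trigger surface biotinylation and immunoblotting.

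Because support for this approach rests on a single overexpressing line, we assume no particular effect size.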